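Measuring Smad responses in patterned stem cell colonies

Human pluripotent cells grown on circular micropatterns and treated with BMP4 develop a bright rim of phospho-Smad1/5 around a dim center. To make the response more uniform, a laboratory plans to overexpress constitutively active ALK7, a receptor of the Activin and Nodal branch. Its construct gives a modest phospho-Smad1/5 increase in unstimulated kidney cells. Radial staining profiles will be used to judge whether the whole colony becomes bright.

Predict what happens to the existing rim signal separately from what ALK7 adds. Excess ALK7 may capture type II receptors needed for BMP signaling while mainly phosphorylating Smad2/3. The rim could therefore fade, a loss that unstimulated cells cannot reveal. Measure rim and center separately in control colonies and those expressing ALK7, extra ACVR2B, or both. Rim recovery beyond the effect of ACVR2B alone suggests a limiting shared partner, though enhanced ALK7 activity remains possible. Evidence for this mechanism is slight, so also check whether weaker expression spares the rim.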